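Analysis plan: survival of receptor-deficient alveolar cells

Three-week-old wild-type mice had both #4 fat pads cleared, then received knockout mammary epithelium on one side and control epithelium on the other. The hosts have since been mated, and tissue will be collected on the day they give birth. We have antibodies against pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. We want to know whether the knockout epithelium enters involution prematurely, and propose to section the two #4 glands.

The proposed sampling is appropriate. Restricting collection to #4 causes trouble when the conclusion covers a dam's entire milk supply, as when a whole-body mutant raises light pups. Her thoracic #3 glands may regress despite normal markers in #4, so both need analysis. Here the knockout epithelium exists only in a grafted #4 pad. Thoracic glands contain host tissue and cannot show how the knockout cells behave.

Collect and weigh both #4 glands, and confirm that each outgrowth arises from the graft site. Fix matching regions and stain them in one batch. With genotype concealed, score alveolar abundance, nuclei per area and the four markers. Compare knockout with control in a paired analysis, with each host contributing one pair.

Diagnose early involution if reduced alveolar tissue comes with elevated pSTAT3, more cell death and diminished pSTAT5. Collect promptly after delivery, because grafted ducts do not connect to the teat and retained milk will soon trigger involution on both sides. State the conclusion in terms of the transplanted epithelium.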